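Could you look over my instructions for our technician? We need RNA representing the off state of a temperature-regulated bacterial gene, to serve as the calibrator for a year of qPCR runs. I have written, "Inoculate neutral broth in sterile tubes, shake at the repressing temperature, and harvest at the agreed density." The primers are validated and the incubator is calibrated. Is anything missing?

Replace "sterile tubes" with "sterile glass tubes", and say the same for the starters. Your technician could reasonably reach for disposables, and plastic can activate a gene that temperature should keep quiet. For vapA in *Rhodococcus equi*, the baseline can climb dozens of times over. Such a calibrator would shrink every fold change you report this year.

I would proceed in this order.

1. Grow three independent cultures in glass at the repressing temperature, with matched glass controls at the inducing temperature.
2. Collect them at the same growth phase, check pH, and stabilize the RNA without leaving live cells standing in plastic.
3. Confirm the expected temperature response before banking the calibrator.
4. If you want to use disposables, run several from each lot beside glass at the repressing temperature, with identical volume and shaking. Keep only lots whose normalized expression agrees within replicate scatter, and log their numbers. One good lot does not vouch for the next.

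Evidence beyond vapA is thin, so your gene may be unaffected. The fourth step will tell you.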